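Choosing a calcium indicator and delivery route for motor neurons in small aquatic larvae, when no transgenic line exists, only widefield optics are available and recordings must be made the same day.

For zebrafish at 4 to 6 days, I'd bathe skinned muscle in Calcium Green-1 AM. It labels mostly motor neurons, probably through their axons. Dissolve 50 µg in 20 µl of Pluronic F-127:DMSO (1:4) and dilute 1:50 in Ringer's. Anesthetize in 0.02% buffered tricaine, peel the midbody skin from both sides, leaving the muscle intact, and soak for a full hour in the dark. Wash well. Expect a few other cells to load, and check identity against a red dextran backfill.

For other species, where that route may not work, or for sparser labeling and surer identity, backfill with Calcium Green-1 dextran or Cal-520 dextran first thing in the morning. Axons damaged at the injection site carry it back to their somata. Use 3,000 MW if available, since it travels faster than 10,000, at about 10% w/v in water or calcium-free saline. Under anesthesia, pressure-inject roughly a nanoliter into each of one or two myotomes, staying clear of the cord. Inject 15 to 20 animals, let them recover in the dark, and screen after four to six hours. Overnight filling is more usual, so expect dimmer cells and check the timing on your first batch.

Either way, mount the best on their sides in 1.5% low-melting agarose and image at 10 to 20 Hz with a GFP filter set and a 20x or 40x water objective. Wash out the tricaine, which suppresses firing, and paralyze with alpha-bungarotoxin (about 1 mg/ml) if movement interferes. Check for a response to touch before recording, because very bright, unchanging cells are usually damaged.

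The alternatives suit different needs:

- Cal-520 AM injected into the cord is another fast route. Use 0.5 to 1 mM, prepared from a DMSO and Pluronic stock, and wait about an hour. It loads cells indiscriminately, so expect more haze and less certain identity.
- Dextran injected directly into the cord labels more cells than a muscle backfill, but includes interneurons and can injure the circuit.
- Single-cell electroporation or patch loading of an indicator salt gives the best contrast when a few cells are enough.

Injected GCaMP constructs need a day or more to express, so they only help if you can start with eggs.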